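An analyst in a hurry can report chlorine that isn't there. One mass spectrometry method detects it by reaction with lead-containing ions, and it is tempting to normalise to those ions. But phosphorus depletes them more than it weakens the chlorine signal, probably because the products still react. The supposed standard has its own response to the sample.

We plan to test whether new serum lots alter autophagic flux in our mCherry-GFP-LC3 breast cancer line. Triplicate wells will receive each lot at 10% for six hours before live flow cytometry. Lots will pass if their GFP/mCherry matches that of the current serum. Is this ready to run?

This plan also uses a consumable standard, and division erases any loss that standard shares with the signal. Like the lead ions, mCherry gets used up: lysosomes digest it after quenching GFP. It can fall nearly as much as GFP within six hours, so a lot that induces autophagy could pass. Labs disagree on the extent, so check it and amend the plan as follows.

1. Follow both channels through a starvation time course.
2. Give every lot to cells expressing mCherry-GFP without LC3 as well.
3. For each line and channel, calculate F as the test median over the same-plate median in current serum.
4. Calculate 1 − F(LC3)/F(control), reporting GFP as autolysosome formation and mCherry as degradation.
5. Pass a lot only if both scores lie within the current serum's variation across at least three independent experiments.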